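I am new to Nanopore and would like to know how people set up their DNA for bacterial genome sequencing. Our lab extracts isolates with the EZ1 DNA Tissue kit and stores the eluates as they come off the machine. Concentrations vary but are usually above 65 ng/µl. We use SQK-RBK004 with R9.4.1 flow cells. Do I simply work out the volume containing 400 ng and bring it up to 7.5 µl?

Stop at 2 µl of eluate, even when that misses 400 ng. Larger volumes of EZ1 buffer reportedly inhibit the rapid preparation, perhaps through sodium azide, so extra extract can mean fewer reads.

Up to 200 ng/µl, combine 2 µl with 5.5 µl of nuclease-free water. Above that concentration, your calculation works unchanged. Around 125 ng can be enough for a closed chromosome, so reserve bead cleanup into water for samples that fall far below it. The cutoff has little evidence behind it, but you can verify it by giving several volumes and a cleaned control their own barcodes.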